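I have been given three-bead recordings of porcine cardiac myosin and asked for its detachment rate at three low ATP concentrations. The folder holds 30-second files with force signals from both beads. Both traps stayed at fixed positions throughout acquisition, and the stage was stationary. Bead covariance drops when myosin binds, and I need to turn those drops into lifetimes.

My main job is to choose the shortest covariance window that cleanly separates bound from unbound values. I will try 8–15 ms and fit two Gaussians to the values from each file.

Will the events need rejoining afterward? That matters under isometric feedback, where covariance can rise briefly during an attachment and make one lifetime look like two. There I would merge across gaps shorter than twice the window if motor-bead force never returned to baseline. But these traps and the stage stayed still, so no feedback was acting. I have no reason to add that correction, and joining close neighbors could erase real rebindings.

I will therefore use ordinary detection. Each event must go from the unbound mean to the bound mean and back, and I will set its edges at the threshold that minimizes overlap between the distributions. I will drop events shorter than the dead time of twice the window. If the remaining lifetimes are exponential, the rate at each ATP concentration is 1/(mean retained lifetime − dead time).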